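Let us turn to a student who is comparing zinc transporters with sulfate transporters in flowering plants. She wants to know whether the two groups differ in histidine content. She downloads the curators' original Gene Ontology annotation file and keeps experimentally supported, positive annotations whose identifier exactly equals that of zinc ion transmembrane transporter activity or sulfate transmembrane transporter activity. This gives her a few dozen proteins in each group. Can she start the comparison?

Yes, she can. Think about when the ontology's structure can give you a false label. You choose a parent term, gather its descendants, and one of them turns out to be attached in the wrong place. That is how the 2025-03-16 release lets glutamate-gated ion channels into an amino acid transporter class, despite perfectly good annotations. In such a search, you read the descendant definitions and cut the branch that does not belong.

Now, how many links between terms did our student follow? She followed none. She matched exact identifiers in the original file, so a curator attached each protein directly to the activity she cares about. A misplaced branch has no route into her lists, and she has nothing to prune.

So she carries on in the ordinary way. She removes duplicate records, divides each protein's histidine count by its length, and compares the groups, allowing for the fact that close relatives are not independent observations. In her methods, she gives the download date and states that her sample covers proteins annotated directly to those two terms.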